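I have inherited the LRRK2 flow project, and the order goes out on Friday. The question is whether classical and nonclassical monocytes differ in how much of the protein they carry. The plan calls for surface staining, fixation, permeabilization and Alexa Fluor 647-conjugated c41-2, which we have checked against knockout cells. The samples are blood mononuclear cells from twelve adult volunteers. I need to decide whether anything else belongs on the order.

These monocytes are human, which settles my concern about abundance. Native Lrrk2 can disappear into knockout background in mice, whose cultured macrophages carry about a fifth of the human amount. For mouse work I would order Lrrk2 BAC transgenics alongside knockouts. Human monocytes already contain enough for direct staining, so I have no reason to boost expression. I will follow the existing plan, titrate the antibody, run the usual background controls, and compare background-subtracted medians between the two subsets within each volunteer. The order can go out unchanged.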